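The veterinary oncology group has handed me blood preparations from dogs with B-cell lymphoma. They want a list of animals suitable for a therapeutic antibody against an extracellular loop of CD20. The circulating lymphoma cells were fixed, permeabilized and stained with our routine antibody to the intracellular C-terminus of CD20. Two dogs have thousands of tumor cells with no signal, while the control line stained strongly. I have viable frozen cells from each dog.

My first impulse is to cross those two off, but I have measured the inside end of a protein that the drug grabs from outside. Altered splicing could remove the stain's epitope and spare the loop. The bright control says nothing about splicing in these dogs, and scoring more cells would only repeat the same blind spot. I have no evidence that this happens in canine CD20, so I need to check directly.

I will thaw pretreatment cells and stain them unpermeabilized with a validated antibody to the drug's binding site, ideally the labeled drug itself. From another portion, I will extract RNA, then amplify and sequence the tail-encoding region alongside the positive line. Total transcript counts would not separate isoforms.

Surface staining together with altered tail splicing would support a false negative. If both stains are negative and transcript is scarce, low expression in these cells is the reasonable reading.

For now, both dogs stay on the list, marked "CD20 cytoplasmic epitope not detected; drug binding undetermined."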